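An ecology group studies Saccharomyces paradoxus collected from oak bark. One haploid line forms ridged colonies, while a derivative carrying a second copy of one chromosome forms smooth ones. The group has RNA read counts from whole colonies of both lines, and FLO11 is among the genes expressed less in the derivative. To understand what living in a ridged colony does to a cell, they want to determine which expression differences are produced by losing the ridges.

Begin with what sets a gene's read count: sequencing depth, copy number and regulation. Normalizing without the extra chromosome corrects for depth. Taking log2 ratios to the parent, then subtracting one for the derivative's duplicated genes, corrects for copy number.

As a rough additive model, write the remaining change as V = M + F + G. Here M is the response to smoothness, F is the response to reduced Flo11, and G covers other effects of the genotype.

A FLO11 deletion removes both the ridges and the protein, giving approximately D = M + F. Its overlap with the derivative thus contains both terms. In S. cerevisiae, M can be very small while the deletion alters many genes, including its own regulators TEC1 and MGA1. Treating D as M can therefore greatly exaggerate the role of shape.

Separating the terms requires a smooth mutant that still expresses FLO11. It gives C = M + S, where S represents its own side effects. Because every equally smooth mutant contains M, the one with the smallest response is the best available estimate. The procedure follows from this.

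1. Build cis3Δ and flo11Δ in the euploid parent, using two independent isolates each to expose stray mutations.
2. Confirm that both are smooth. Try other structural genes if cis3Δ keeps its ridges.
3. Sequence them with the parent and derivative, apply the corrections above, and check that cis3Δ retains most FLO11 expression.
4. Plot C and D against V. Compare magnitudes among the strongest responders, because correlation ignores scale.
5. Assign changes of similar size in all smooth strains provisionally to M, those shared only by the derivative and flo11Δ to F, and those unique to the derivative to G.

This reasoning rests on one S. cerevisiae background, so the checks matter especially in another species. Deletions may also match the derivative's shape imperfectly, and bulk RNA can conceal local responses. Flo11 signaling is inferred, and restoring FLO11 expression in the derivative would help test the changes assigned to F.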